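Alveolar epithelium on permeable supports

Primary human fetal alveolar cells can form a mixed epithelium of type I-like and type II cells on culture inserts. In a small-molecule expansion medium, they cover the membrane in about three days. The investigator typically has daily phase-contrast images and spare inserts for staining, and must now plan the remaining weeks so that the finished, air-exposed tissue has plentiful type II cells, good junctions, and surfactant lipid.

Build the population under liquid before maturing it in air. The first sheet is largely type I-like. Type II cells accumulate on it afterward and do so better submerged, so lifting at confluence leaves fewer of them.

Seed 50,000–60,000 cells/cm² on growth factor-reduced Matrigel. Throughout culture, feed every two to three days with medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Keep both chambers filled until day 14, then remove the apical medium and use the cultures on days 21–28. Seven days in each phase is a workable shortcut.

These timings rest on limited evidence, so stain submerged inserts from each lot on days 3, 7, 14, and 21. Calculate 100 × HTII-280+ cells / total nuclei, record cells per area, and schedule lifting for the plateau, at roughly a tenth of cells. Waiting three weeks risks a decline. Surfactant protein staining overcounts type II cells because nearly all these immature cells are positive. Judge maturation separately by junction imaging and phosphatidylcholine content.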